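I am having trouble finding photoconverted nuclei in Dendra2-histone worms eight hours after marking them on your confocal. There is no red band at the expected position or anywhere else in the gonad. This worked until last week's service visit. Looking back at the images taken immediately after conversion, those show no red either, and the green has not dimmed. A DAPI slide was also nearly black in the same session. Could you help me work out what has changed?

The 405 nm light is almost certainly not reaching your sample. Dendra2 conversion and DAPI imaging both use it, and the undimmed green shows that your nuclei were never converted.

The service may have reset the software, so check that the laser is enabled, with the right power and dichroic in both imaging and bleaching settings. Then retry the DAPI slide. If it is bright by widefield but dark by confocal, ask the engineer to check the 405 shutter, fiber coupling and laser, and to measure power at the objective.

Meanwhile, you can convert with a widefield DAPI filter and the field diaphragm closed down, though the band will be broader. After the repair, recalibrate your dose, and confirm red signal before starting each chase.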